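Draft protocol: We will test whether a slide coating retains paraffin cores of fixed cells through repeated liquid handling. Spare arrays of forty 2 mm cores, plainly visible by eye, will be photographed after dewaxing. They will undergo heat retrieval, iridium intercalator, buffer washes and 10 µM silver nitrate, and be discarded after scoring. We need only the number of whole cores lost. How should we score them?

Comments: Cores missing from the outset might seem a problem, but your initial photograph accounts for them.

The other thing to notice is the succession of two stains, which can leave shared deposits that imitate small structures. Silver nitrate after iridium intercalator can form flakes of both metals, corrupting nuclear images, and it may well do so here. But flakes that could pass for nuclei cannot imitate or conceal a visible 2 mm core, and you will collect no metal images. The usual visual count will answer your question with the staining unchanged.

1. Run the sequence as drafted.
2. Photograph each dry slide under the original lighting.
3. Compare all forty positions with the first photograph.
4. Report lost cores as a fraction of those initially present.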